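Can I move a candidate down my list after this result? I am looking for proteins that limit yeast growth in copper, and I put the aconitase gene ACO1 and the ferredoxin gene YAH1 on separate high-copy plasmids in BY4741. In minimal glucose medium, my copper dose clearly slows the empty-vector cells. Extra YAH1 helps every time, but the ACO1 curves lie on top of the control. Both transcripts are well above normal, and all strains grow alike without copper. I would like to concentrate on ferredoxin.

Most people would compare each growth rate with the empty vector and pursue the construct that helps, and that is the right move here. Calculate ln(2)/doubling time, subtract the empty-vector rate in copper, and divide the gain by the fold overexpression to allow for unequal expression.

A negative deserves more suspicion when it comes from a host with robust mitochondria. In W303, or in cells given a working copy of the respiratory regulator HAP1, extra ferredoxin can bring no visible benefit, possibly because there is already capacity to spare. Hosts lacking antioxidant enzymes can also lose or reverse the benefit. But you used BY4741, which is Hap1-defective and retains those enzymes, and your YAH1 cultures show that protection is detectable under your conditions.

So move ACO1 down the list, with no need to change strains. Copper might still damage aconitase, but you have no sign that its supply limits growth. Spend your effort measuring copper-dependent iron-55 loss from ferredoxin, since better growth alone does not prove direct damage.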